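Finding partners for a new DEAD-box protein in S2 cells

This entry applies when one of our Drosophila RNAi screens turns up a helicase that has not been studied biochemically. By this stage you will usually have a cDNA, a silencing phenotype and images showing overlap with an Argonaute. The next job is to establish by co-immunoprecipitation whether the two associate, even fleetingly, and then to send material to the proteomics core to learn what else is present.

1. Tag the complete wild-type protein. Vasa's trapping mutation, motif II E→Q, can reduce partner binding elsewhere, even when RNA stays clamped.
2. Break cells in 30 mM HEPES-KOH (pH 7.3), 150 mM potassium acetate, 1 mM EDTA, 5 mM DTT, 0.1% NP-40 and protease inhibitors. Leave out magnesium and ATP, because halting magnesium-dependent hydrolysis may prevent release. Skip chelation for metal-dependent targets such as ribosomes.
3. Rotate with DTT-tolerant beads for one hour at 4°C, then wash three times. Keep EDTA present so that turnover cannot resume.
4. Run two companion tubes with 5 mM magnesium acetate instead of EDTA, adding ATP or AMP-PNP to one. EDTA's benefit is established for very few helicases.
5. Calculate Argonaute signal divided by bait signal, and favor the buffer with the best enrichment over the negative control. Any mutant must beat wild type here before we adopt it.
6. Send the core both nucleotide-free and nucleotide-containing preparations, because each can retain partners the other loses.
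7. Verify hits by reverse endogenous immunoprecipitation and purified-helicase pull-down, since extra hits may be background.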